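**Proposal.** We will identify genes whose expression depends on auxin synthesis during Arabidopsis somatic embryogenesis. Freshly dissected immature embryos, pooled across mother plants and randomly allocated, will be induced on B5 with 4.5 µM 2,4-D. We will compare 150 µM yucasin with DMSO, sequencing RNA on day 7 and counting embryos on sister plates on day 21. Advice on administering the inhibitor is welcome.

**Review.** Differences among mother plants would be the standard worry, but pooling and random allocation deal with that.

My concern is that a sustained treatment acts on the same delicate tissue that must later supply the data. If it causes lasting injury, everything measured afterwards describes the injury. In mouse cortex, silencing inhibitory neurons too strongly with light can permanently disturb activity, so later trials may say little about normal hearing.

Here, dying explants would lose embryo transcripts and produce no embryos. The two readouts would seem to confirm each other while both overstated the dependence on auxin synthesis.

Specifically, yucasin present from the moment of dissection can kill all the explants. The observation is thinly documented and unexplained, but the precaution is cheap. Please specify one day on induction medium without inhibitor, followed by transfer of both groups to yucasin or 0.1% DMSO. Record growth and bleaching before harvesting RNA, and continue on the sister plates. State that an absence of embryos will be treated as inconclusive unless survival is confirmed.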